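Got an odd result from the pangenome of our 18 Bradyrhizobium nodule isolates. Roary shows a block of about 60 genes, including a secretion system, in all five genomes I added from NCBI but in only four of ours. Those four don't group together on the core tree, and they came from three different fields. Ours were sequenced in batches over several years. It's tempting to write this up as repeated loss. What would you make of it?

I wouldn't call it repeated loss yet. My first suspicion is a batch effect, so check whether those four share a sequencing run, library kit, assembler or annotation version. Then work through these possibilities:

1. The block may be missing only from the assemblies. Map each isolate's raw reads to a genome that carries it. Normal depth across the block means it is present, and you should reassemble everything with one pipeline. Thin, patchy coverage suggests library bias and calls for PCR or resequencing.
2. Roary may have split divergent genes, since its default 95% identity is strict for Bradyrhizobium. Search with tblastn, reannotate all 23 genomes identically, and rerun with Panaroo or an 80 to 90% cutoff.
3. The pattern may be real but reflect gain. Bradyrhizobium secretion systems often lie on mobile elements, including the symbiosis island, and five NCBI genomes don't establish the ancestral state.

Read mapping is the quickest discriminator. No coverage across the block, with normal flanks and reads spanning the empty site, is good evidence of absence. Also check nod and nif in the negatives, in case more of the island is missing.

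If the absences hold, add more references and compare the block's tree with the core tree. Agreement and shared remnants favour loss, while conflict or different insertion sites favour transfer. Until then, describe it as patchily distributed.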